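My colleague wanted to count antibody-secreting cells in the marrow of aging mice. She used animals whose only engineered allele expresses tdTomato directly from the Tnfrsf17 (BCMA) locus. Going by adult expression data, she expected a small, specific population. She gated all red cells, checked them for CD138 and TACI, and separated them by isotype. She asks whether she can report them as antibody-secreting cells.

Yes, she can. Adult specificity misleads when a recombinase permanently records earlier expression. Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, and constitutive BCMA-Cre labels the whole mouse despite a clean direct reporter. Cre drivers therefore need a stage-by-stage expression check through early post-implantation development. Her mice, however, carry no recombinase. Any tdTomato made in the embryo disappeared long ago, so the red signal reflects recent expression. Her marker check and isotype split are the appropriate ones, and she should report the red CD138+TACI+ counts as planned.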